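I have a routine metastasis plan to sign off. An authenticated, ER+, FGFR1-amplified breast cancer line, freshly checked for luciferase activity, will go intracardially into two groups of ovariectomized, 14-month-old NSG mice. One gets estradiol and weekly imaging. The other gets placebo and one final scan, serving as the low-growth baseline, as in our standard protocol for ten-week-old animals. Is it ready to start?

A silent reporter would make any group look clear, but the fresh luciferase check disposes of that.

What gives me pause is a control whose behavior is taken for granted in a new kind of recipient. Withdrawing a growth factor gives a low baseline only if the cells still need it there, and that need is partly set by the host.

Our placebo group earned its reputation in young animals. In these much older ones, I could be leaving mice with progressing cancer unscanned for months. Some might never reach the final scan, and high signal in the rest could persuade us that the surgery had failed or the line had drifted.

Neither explanation would be necessary. Mice more than a year old can support ER+ metastases in the body and the brain without estradiol, despite ovariectomy. No one has established why. The evidence is mostly from one amplified line, so I need a pilot of ours, but I can't treat its estrogen dependence as permanent.

I'll return the plan with changes. Both aged groups get weekly head and body imaging and humane endpoints for systemic burden, on the expectation that most or all placebo mice will develop extracranial disease. A tumor-free mouse will supply the imaging background. Young ovariectomized groups, with and without estradiol, will check that the line retains its usual response. Finally, I'll size the aged groups to allow for losing about a third to age-related deaths.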